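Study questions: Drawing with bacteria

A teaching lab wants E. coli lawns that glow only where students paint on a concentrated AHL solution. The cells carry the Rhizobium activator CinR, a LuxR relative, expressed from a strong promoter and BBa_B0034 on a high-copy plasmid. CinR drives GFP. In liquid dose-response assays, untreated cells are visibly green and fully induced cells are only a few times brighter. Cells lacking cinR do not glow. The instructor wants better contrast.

Most people would first strengthen expression to make the painted areas brighter.

Question 1. Why is that unlikely to help?

Answer. More GFP translation brightens the background too. More CinR adds to a probable glut: the background depends on this protein, and an overabundant activator can work without its ligand. Making so much of it may also depress induced GFP production.

Question 2. What should the instructor change?

Answer. She should replace the cinR ribosome-binding site with BBa_B0033, nominally a hundred times weaker, and keep GFP translation strong. Background could fall by something like tenfold while induced cells get brighter. That expectation is borrowed from BjaR, so she should titrate the original, the replacement and a still weaker design side by side, including nonfluorescent cells to check that each baseline is measurable.

Question 3. What does this cost, and when should she stop?

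Answer. The half-maximal AHL concentration rises, which matters little with concentrated paint. She should stop weakening when contrast no longer improves, or when the dose reaching the cells is no longer roughly ten to twenty times that concentration.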